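Under an electron microscope, bare support sometimes shows between droplets of ionic liquid on a supposedly carbon-coated sample. At high doses the liquid lifts the thin carbon, so the droplet shapes no longer describe wetting of carbon at all.

Membrane bulges on antibiotic-treated bacteria can be pulled off by gentle perfusion. They then stop growing and linger, which probably helps explain their longer lifetimes under flow. In each case, liquid alters an attachment that the measurement takes for granted.

**Exercise**

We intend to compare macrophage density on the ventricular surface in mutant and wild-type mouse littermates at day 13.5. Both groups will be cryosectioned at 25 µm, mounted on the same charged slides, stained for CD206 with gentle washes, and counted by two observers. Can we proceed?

**Solution**

The count relies on uncovered objects staying attached through processing, and even mild liquid movement can defeat weak adhesion. Like the carbon, macrophages leave bare patches behind, and like the bulges, they turn up detached. Densities will read low. Shared slides won't guarantee equal losses, so a mutant with poorer adhesion could appear to have fewer cells.

Change the preparation, because slide-mounted cryosections lose and displace these macrophages, and gentle washing is no assurance. Cut 500 µm vibratome slices from agarose-embedded, unopened brains, cover each with fresh agarose, and immunostain once it sets. Normal embryos then give nearly in vivo densities and positions. Check the mutant separately for bare patches and clumps, ideally imaging a reporter before and after staining.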